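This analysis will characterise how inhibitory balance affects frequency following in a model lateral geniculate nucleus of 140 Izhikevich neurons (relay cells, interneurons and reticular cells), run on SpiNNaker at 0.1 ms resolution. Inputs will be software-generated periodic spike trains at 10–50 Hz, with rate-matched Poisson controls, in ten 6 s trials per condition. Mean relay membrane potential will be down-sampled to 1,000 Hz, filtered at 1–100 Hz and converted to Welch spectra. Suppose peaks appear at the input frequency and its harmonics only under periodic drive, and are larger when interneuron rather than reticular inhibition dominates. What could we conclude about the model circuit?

The Poisson controls match the mean input rate while removing its regular timing, so peaks confined to periodic drive can be attributed to that timing. Comparing inhibitory configurations under the same drive then tests how the circuit changes its transmission.

One possible concern is that software spike trains are more regular than the output of a sensor viewing flicker. Jitter, adaptation and bursting could change the peak sizes, especially at higher harmonics. That would matter for a prediction about real light, but the question concerns the model itself. A precisely defined input suits that purpose, and because it is shared across configurations, the difference between them must arise in the circuit.

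A second concern is how much the peaks imply. Periodic spike trains already contain harmonics, and mean membrane potential includes subthreshold synaptic responses. The peaks therefore need not reflect an intrinsic oscillator, harmonics generated by the network, or a relay spike on every cycle. None of these is required to establish frequency following in the population voltage, and the 10–50 Hz fundamentals lie well within the analysed band, although harmonics near or above 100 Hz will be attenuated.

The supported conclusion is that the model's relay population follows periodic input over the tested range, and that its voltage response at the drive frequency and harmonics is stronger when interneuron inhibition dominates than when reticular inhibition does. Inhibitory balance thus regulates frequency following in this circuit, for the parameters and inputs tested.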